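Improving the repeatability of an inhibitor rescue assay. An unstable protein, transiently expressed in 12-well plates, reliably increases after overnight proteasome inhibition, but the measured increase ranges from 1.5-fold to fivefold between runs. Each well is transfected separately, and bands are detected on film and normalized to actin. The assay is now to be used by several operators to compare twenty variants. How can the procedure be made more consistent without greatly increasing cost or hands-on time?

Separate transfections and film's narrow linear range probably explain most of the spread.

1. Transfect one batch of cells per variant, then split it into vehicle and inhibitor wells so that each pair shares a transfection.
2. Use a digital imager and normalize to a total protein stain, since actin saturates easily. If film is unavoidable, quantify against a lysate dilution series.
3. Keep vehicle bands well above background, because faint denominators make ratios erratic.
4. Try a fixed six-hour treatment from single-use aliquots (10 µM for MG132) to limit toxicity.
5. Include a wild-type pair on every gel, and compare log fold changes against it over three independent runs.

Before screening, have every operator run the same lysates from one written protocol, and spread each variant's replicates across operators.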